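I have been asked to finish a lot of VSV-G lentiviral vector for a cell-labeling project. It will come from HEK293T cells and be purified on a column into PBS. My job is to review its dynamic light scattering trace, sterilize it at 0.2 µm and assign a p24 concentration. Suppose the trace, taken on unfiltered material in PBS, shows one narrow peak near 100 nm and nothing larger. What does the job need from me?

Most people would simply filter the lot and assay the filtrate, and I need to decide whether anything argues against that.

The case that would stop me is vector grown with serum and then left with little serum protein relative to virus. It forms clusters that scatter at around 400-500 nm, and a 0.2 µm filter takes about half the p24 out of PBS-diluted harvest. With such a peak, I would dilute an aliquot tenfold in calcium-free PBS with 10% fetal bovine serum to see it disperse before I filtered anything.

My trace, however, comes from unfiltered material in plain PBS. No filter has hidden a large population, and no added serum has dispersed one. Large particles scatter so strongly that a substantial amount would stand out. A lone peak near 100 nm therefore means single particles, whatever keeps them apart in this lot.

Adding serum would only put protein back into a purified product. I will filter at 0.2 µm, measure p24 in the filtrate and label the vials with that value.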